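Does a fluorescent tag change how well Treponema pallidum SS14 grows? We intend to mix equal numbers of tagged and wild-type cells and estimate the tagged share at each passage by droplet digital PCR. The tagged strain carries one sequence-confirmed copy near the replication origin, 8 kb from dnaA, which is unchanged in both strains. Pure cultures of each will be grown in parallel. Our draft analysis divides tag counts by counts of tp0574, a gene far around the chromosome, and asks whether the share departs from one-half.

The tagged share will be estimated with dnaA as the denominator. In SS14, a single-copy insert in this region reads roughly one-third to two-thirds high against tp0574. An even mixture would therefore look about 65 to 85 percent tagged, suggesting an advantage that does not exist or hiding a real cost. The nearby dnaA removes most of this inflation.

For each target, we will compute λ = −ln(negative droplets/total droplets). The estimated share is λ_tag/λ_dnaA, using equal amounts of DNA.

We will establish what one copy per chromosome looks like by measuring the native insertion site against dnaA in replicate pure wild-type cultures, harvested with the mixtures. The pure tagged culture should fall within that range. Even against dnaA, a known single copy can read about a fifth above or below 1, so a lone estimate of 0.55 will not count as an advantage.

We will also measure the starting mixture and follow independent replicate mixtures. We will report a growth effect only if the share moves consistently away from its measured starting value by more than the replicate scatter.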